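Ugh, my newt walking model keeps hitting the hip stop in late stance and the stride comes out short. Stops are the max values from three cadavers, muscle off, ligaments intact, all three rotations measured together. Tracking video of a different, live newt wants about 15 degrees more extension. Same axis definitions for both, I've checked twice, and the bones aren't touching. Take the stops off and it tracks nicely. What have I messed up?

Probably nothing much. Three cadavers don't set an upper bound on living motion, even with the muscle off. Individuals can differ by tens of degrees and gentle manipulation can miss the margins, so 15 degrees is plausible. I'd widen extension by about 20 degrees and use a soft stop.

To check, compare the excess with the spread of your three extension maxima, and plot the offending frames against your cadaver poses in all three rotations.

- If they lie just beyond the cloud, suspect individual variation, undersampling or stiff tissue. Retest a fresh, moist hip at the late-stance abduction and long-axis rotation, with more torque but short of damage.
- If the excess follows trunk bending, pelvic yaw is probably being counted as hip extension. Track the pelvis separately and let the model's spine bend.
- If they lie inside the cloud, check how the stops were coded.

Failing that, use the live range plus a margin. Either way, report stride length under both measured and widened limits.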